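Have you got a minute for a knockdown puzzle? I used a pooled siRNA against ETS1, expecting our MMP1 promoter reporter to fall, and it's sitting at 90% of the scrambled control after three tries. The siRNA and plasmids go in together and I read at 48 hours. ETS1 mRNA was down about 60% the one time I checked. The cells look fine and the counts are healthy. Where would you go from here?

I'd suspect timing first. With cotransfection, luciferase accumulates before ETS1 protein has fallen, and a 60% mRNA drop may leave plenty of protein anyway.

1. Give the siRNA a head start. Transfect 10 to 25 nM with an siRNA reagent, add the reporters 48 hours later and read after another 24. Blot for ETS1 in parallel wells, aiming for at least 80% loss, and try individual siRNAs if the pool falls short.
2. ETS1 may contribute little at baseline. MMP1 depends heavily on AP-1 and MAPK signaling, so include serum-starved cells with and without about 50 nM PMA overnight.
3. Another family member, such as ETS2 or ETV4, may cover for it. Check which are expressed and knock down the best candidate alongside ETS1.

Measuring endogenous MMP1 mRNA in that same experiment will sort these out. If it falls while the reporter holds, your construct probably lacks the relevant sites or chromatin context. If neither moves despite good protein loss, mutate the reporter's ETS site. A drop then suggests another ETS factor, while no change means the site matters little under these conditions.

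Check the raw Renilla values too, if you normalize that way, since a parallel fall would hide your effect. Should knockdown stay poor, move to CRISPRi or a knockout pool.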